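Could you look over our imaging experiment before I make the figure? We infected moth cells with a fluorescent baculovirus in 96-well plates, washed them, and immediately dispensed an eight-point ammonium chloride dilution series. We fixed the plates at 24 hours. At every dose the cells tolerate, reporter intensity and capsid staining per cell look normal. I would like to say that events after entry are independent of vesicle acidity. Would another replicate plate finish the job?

Use the next plate to vary when the drug goes in. All eight doses share one start time, and a concentration that looks inert when present throughout can inhibit strongly when first given during exponential growth. Repeating the dilution series would never reveal that.

First, locate the rise in viral genomes and capsid signal in untreated, synchronized wells. Then give your highest tolerated dose to separate columns after the wash, before the rise, halfway up, at its end and on the plateau. Around the rise, keep the gaps below a sixth of the cycle. Pair each addition with a vehicle control, fix together, and plot log10(treated/control) against addition time. Titer parallel wells, and fix a spare well at each addition as a baseline.

Also image a vesicle pH probe in live wells during the rise, comparing long and fresh exposure. If a window appears, try bafilomycin and check protein synthesis before interpreting weaker capsid staining.

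Evidence for this timing effect is slim and may not extend to baculovirus. Your claim holds if every start is harmless with the vesicles neutralized.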